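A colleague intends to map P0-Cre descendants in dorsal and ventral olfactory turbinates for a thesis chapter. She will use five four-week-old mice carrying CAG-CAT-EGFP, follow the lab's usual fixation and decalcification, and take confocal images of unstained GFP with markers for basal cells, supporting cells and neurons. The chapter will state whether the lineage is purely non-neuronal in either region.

The plan can demonstrate labelled basal and supporting cells, but cannot support "purely non-neuronal". Under these conditions, native GFP misses receptor neurons that appear with ROSA26-lacZ and amplified immunostaining.

Why it does so is unresolved. The neurons might shut down the CAG promoter, or their GFP might be too weak after fixation and decalcification. Amplifying GFP could help with weakness, but could not rescue a silent promoter. With either possibility open, she needs the second reporter.

She should breed P0-Cre;ROSA26-lacZ mice and stain at four weeks for OMP and tyramide-amplified β-galactosidase, surveying many patches in each region against identically treated Cre-negative tissue. Not all labs obtain the same result, so she should also compare native and amplified GFP on adjacent sections from several animals. A clear gain would justify amplification without ruling out partial silencing.

A germline Cre control would sensibly confirm neuronal expression, although an inducible follow-up would still need ROSA26 and a recombination test at the induction age. I recommend proceeding with the lacZ cross added.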